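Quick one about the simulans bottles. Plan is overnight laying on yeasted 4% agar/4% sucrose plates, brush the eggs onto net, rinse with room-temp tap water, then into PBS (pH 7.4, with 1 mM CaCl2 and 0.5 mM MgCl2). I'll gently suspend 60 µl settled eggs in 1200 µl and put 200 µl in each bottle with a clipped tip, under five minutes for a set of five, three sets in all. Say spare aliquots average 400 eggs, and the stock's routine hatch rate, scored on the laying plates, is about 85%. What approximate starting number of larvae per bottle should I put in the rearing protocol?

Your spare aliquots give you the egg number directly, so the only question is whether the hatch rate from the laying plates still applies after washing. Those eggs haven't been through tap water and PBS, and if either killed a sizeable fraction, you'd be overestimating the larvae.

For that to happen, the liquid would need either to get into the embryos or to deprive them of oxygen for a long time. These eggs still have their chorion and, beneath it, the waxy layer around the vitelline membrane, which makes them very resistant to water and salt movement. A room-temperature rinse won't cause meaningful osmotic shock, and PBS with that much calcium and magnesium is mild. Fly embryos routinely tolerate much harsher handling, including removal of the chorion in bleach. Under five minutes per set is also far too short for submersion to matter, and even if all three sets waited in PBS together, that would be only about a quarter of an hour. Gentle suspension and a clipped tip take care of mechanical damage, so I'd use your usual hatch rate without any correction.

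That gives 400 × 0.85 = 340. For the protocol, I'd write: "Each bottle is seeded with approximately 400 eggs in 200 µl PBS, giving about 340 first-instar larvae at the stock's routine hatch rate of 85%."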